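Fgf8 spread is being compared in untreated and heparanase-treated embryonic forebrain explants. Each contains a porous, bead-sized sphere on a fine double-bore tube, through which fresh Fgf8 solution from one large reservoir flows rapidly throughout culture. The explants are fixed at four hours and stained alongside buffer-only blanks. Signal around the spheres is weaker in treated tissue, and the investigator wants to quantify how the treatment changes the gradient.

Intensity at distance d depends on two things: the concentration at the source over the preceding hours, and how tissue transports, retains and removes protein. A difference between groups therefore belongs to the tissue whenever their source histories are equal.

A bead soaked once carries a finite load. Treated tissue can deplete it faster, which is why such beads call for edge measurements and earlier sampling. Here, rapid flow from a shared reservoir continually replaces what leaves. Both groups see the same source concentration throughout, so the ordinary endpoint comparison follows.

Mask the sphere and average the signal in 10 µm rings to about 200 µm. Subtract the blanks and divide every profile by the controls' mean innermost ring. Summing intensity times ring width gives the area under the profile.

Exponential decay implies that log I is linear in d, whereas a power law implies log I = a + b log d. Choose using residuals, then compare areas and slopes with explants as replicates. Differences are tissue effects at four hours, although one time point cannot establish a steady state.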